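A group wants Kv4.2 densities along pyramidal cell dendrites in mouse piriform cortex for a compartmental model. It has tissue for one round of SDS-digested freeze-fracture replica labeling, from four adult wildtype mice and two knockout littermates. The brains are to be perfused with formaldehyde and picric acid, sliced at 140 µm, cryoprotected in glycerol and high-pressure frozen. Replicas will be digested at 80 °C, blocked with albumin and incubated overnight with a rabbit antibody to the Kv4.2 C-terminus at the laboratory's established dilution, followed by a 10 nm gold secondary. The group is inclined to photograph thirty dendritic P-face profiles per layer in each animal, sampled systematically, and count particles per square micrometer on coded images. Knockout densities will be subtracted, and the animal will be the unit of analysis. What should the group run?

The proposed sampling should collect ample signal. At a plausible five to fifteen particles per square micrometer, thirty profiles of roughly one square micrometer each would yield 150 to 450 particles per layer per mouse. Counting error would then be about 5 to 8%, probably below the variation among animals and replicas, so more photographs would gain little. If background is around half a particle per square micrometer, even a 50% error in its estimate would barely move the result. Two knockouts are therefore adequate.

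The labeling geometry is also right. The Kv4.2 C-terminus is cytoplasmic and is accessible beneath the P-face replica after digestion. Epitope loss or poor antibody performance is always possible, but an established dilution and conventional preparation give no reason to spend scarce tissue on optimization. Cross-reaction with Kv4.3 would show in the knockouts.

Some profiles may belong to interneurons, although principal cells supply most dendritic membrane here, and the usual recognition of spiny shafts should keep that contribution small. The larger uncertainty is that a gold particle does not equal a conducting channel, since a tetramer may carry several particles or none. That factor could be severalfold, but it should be similar across layers on the same replica. It therefore leaves the spatial distribution intact and is absorbed into the overall conductance that a compartmental model ordinarily fits.

The group should run the protocol as proposed, with coded counts, knockout subtraction and the animal as the unit. The resulting particle densities will give the model its relative Kv4.2 distribution by layer.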